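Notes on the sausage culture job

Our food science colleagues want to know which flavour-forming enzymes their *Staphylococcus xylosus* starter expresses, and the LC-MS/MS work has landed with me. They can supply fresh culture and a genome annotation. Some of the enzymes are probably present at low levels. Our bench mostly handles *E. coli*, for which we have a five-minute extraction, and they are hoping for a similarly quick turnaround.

The genus makes me pause. Our quick extraction uses neat trifluoroacetic acid, which can forfeit something like two-thirds of the identifiable peptides in *S. aureus*. Evidence across strains is lacking, and incomplete wall disruption is only a suspected cause, so I cannot say that *S. xylosus* will suffer too. Nor would a sterile plate or a healthy protein reading reassure me, because both can coexist with that loss. Only identifications from this starter can settle it.

My pilot needs six aliquots from the same flask, each about 2 OD units.

1. For the mechanical reference, I'll heat three in 500 µL of 2% SDS (95 °C, 10 minutes), then bead-beat with 0.1 mm silica (three 45-second bursts, 6.5 m/s, 90-second pauses). I'll spin at 10,000 × g for 5 minutes and save the liquid.
2. I'll treat the remaining three with 50 µL of the acid (55 °C, 5 minutes) and neutralise with 450 µL of 2 M Tris base. I'll verify inactivation separately for both routes.
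3. Cleanup takes 20 µg of protein and 150 µg of SP3 magnetic beads, with binding in 70% ethanol, three 80% ethanol washes and one acetonitrile wash.
4. After reducing and alkylating, I'll leave the samples with trypsin at 1:50 overnight at 37 °C.
5. I'll inject the same peptide mass under one instrument method and search without match-between-runs, since transferred identifications could disguise the very deficit I'm looking for.
6. I'll judge fully cleaved peptide counts, replicate scatter and coverage, meaning proteins supported by two or more peptides over the total of protein-coding genes.

If depth is about equal, my colleagues get their fast preparation. If acid trails, I'll bead-beat the real samples. Turning up the heat risks hydrolysing the proteins, and combining acid with beating is unvalidated, so neither is my fallback.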